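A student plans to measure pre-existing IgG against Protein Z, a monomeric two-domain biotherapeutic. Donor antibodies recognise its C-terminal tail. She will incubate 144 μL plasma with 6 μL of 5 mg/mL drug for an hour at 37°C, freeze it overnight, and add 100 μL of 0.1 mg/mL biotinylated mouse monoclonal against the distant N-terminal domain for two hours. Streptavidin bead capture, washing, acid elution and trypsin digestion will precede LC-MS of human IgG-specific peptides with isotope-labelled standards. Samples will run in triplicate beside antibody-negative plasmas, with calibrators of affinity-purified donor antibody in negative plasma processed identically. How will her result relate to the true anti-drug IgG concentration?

Let's start at the detector, which counts human IgG peptides. Mouse antibody shouldn't supply them, so without anti-drug antibody we expect only background from plasma IgG sticking to the beads or capture reagent. The negative plasmas show us that floor.

Could the capture antibody hide signal by competing with donor IgG? They would need overlapping sites or substantial steric interference, which is unlikely with one on the N-terminal domain and the other on the distant tail.

Next we check amounts. We add 30 μg of drug but only 10 μg of capture antibody. Assuming roughly 25 to 30 kDa for the drug, that is about 1,100 pmol against 130 pmol of binding sites, so most drug escapes, along with much of the bound IgG. However, the large drug excess makes the captured fraction nearly independent of donor antibody concentration, and our calibrators suffer the same loss. Being donor antibody in plasma, they also broadly share the losses during freezing, washing and digestion. Incomplete capture therefore costs sensitivity without proportionately lowering the calibrated result.

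We expect her result to approximate the true anti-drug IgG concentration within the calibrated range and above the negative-plasma background, with no recovery correction needed.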